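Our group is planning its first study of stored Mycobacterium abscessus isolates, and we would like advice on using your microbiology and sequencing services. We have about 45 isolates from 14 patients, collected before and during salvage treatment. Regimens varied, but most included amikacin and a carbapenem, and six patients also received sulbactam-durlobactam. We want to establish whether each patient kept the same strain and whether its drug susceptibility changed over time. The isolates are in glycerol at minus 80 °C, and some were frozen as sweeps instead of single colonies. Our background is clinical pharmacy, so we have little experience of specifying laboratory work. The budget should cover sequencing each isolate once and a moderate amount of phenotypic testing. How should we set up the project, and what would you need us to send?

We'd suggest sequencing all 45 isolates once and concentrating susceptibility testing on each patient's earliest and latest isolates, adding intermediate ones where something changes.

First send a coded spreadsheet giving patient, collection date, specimen site, treatment dates, previous MICs and whether each stock is a sweep or single colony. Once approvals and shipping arrangements are agreed, send duplicate vials on dry ice, normally as UN3373, and keep your originals.

We'd check purity and colony appearance, then sequence and test the same culture. Sweeps are best kept as populations, since picking one colony can lose a resistant minority. Illumina coverage of about 50-fold suits single colonies, and 100-fold or more suits sweeps. Reserve around 15% of the budget for mixed cultures and repeats.

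Request subspecies identification, within-patient SNP comparisons and resistance analysis covering rrs, rrl, erm(41) and beta-lactam targets, including ponA1. Differences below roughly 20 to 25 SNPs support persistence, although unrelated patients can carry very similar strains.

For susceptibility, specify broth MICs for amikacin, the carbapenems used and other relevant drugs, with clarithromycin read to day 14. For the six sulbactam-durlobactam patients, add durlobactam alone and with their carbapenem. Specify 7H10 agar dilution for durlobactam alone, because acquired resistance, especially from loss of ponA1 function, can be marked on agar yet barely change the broth MIC. These durlobactam tests have no breakpoints, and the effect of such resistance on combination treatment is unknown. Pairs should run together, with fourfold changes confirmed.

A pilot with two patients, including a sweep, would settle costs before you commit the rest.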